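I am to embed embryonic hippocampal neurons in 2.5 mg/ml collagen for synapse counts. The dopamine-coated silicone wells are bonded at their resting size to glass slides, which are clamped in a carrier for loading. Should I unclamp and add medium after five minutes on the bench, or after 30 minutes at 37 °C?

Gels lifting off would be the obvious concern, but the coating anchors them. What makes me pause is undoing a clamp after a matrix has hardened around delicate cells. If the support changes shape, a solid matrix probably carries the stress to them. That is the likely reason why releasing a 50% pre-stretch after setting kills most such neurons by day 3, while release at five minutes spares them.

But that requires stored strain, and my silicone sits relaxed on rigid glass. Opening the clamp merely frees a slide, and the gel keeps its dimensions.

Going early would therefore protect nothing, and medium would disturb the unset collagen. I will allow the full 30 minutes at 37 °C, then unclamp and feed as usual.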